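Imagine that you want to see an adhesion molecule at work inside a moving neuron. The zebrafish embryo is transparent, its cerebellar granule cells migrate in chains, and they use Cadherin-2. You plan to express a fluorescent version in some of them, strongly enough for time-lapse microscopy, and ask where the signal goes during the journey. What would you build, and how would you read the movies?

In a movie like this, the cells you see best carry the most added cadherin, and added cadherin can stop them migrating. There is a report, with little behind it, that the tagged whole protein arrests them. You might think that cutting away the sticky part would make it safe. But leave the tail on and you have a dominant negative. Cells full of it polarize and then fail to join the chains. Overexpress either version from injected mRNA and the hindbrain is severely malformed.

So remember two cuts. Take out extracellular repeats two through four. Take off the tail, and put mCherry there. Keep everything else. Now even bright cells leave and migrate with the others.

Why? Perhaps because the protein has lost its hold on both other cells and the cytoskeleton. But its extracellular deletion also differs from the dominant negative's, and that could be the reason instead. We don't know that one cut would do, so we make both.

Express it in a scattering of cells. A heat shock around the time they set out works. Then film glowing cells next to non-expressing ones, with the dominant negative in other embryos as your picture of failure. Do they depart? Do they form chains? Do they head the right way? Don't be reassured by a slender cell moving at a healthy pace, because cells that lose Cadherin-2 look just like that as they roam alone. If yours stall or roam, try turning expression down and film again. With a constitutive promoter, another cadherin or another cell type, take no tolerance for granted.

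Next, stain membranes to see which clusters are on the surface, and confirm colocalization and co-immunoprecipitation with full-length cadherin bearing a different tag. The association holds in cell extracts, while the embryo imaging is limited. Neither proves that the reporter follows native cadherin. To quantify that protein, try an endogenous tag first. Nor can this reporter reveal tail regulation, and it reportedly doesn't rescue mutants.

For our movie, then, make both cuts, and read the signal once the bright cells have kept company with their neighbors.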